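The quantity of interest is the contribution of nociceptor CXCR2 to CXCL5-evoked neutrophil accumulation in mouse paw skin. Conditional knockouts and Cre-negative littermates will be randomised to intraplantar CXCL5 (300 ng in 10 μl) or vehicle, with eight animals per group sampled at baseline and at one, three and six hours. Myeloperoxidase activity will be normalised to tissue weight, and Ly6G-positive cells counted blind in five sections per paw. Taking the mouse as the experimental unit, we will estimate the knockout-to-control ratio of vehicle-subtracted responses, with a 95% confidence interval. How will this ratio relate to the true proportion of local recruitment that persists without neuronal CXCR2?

Subtracting the vehicle response within each genotype removes resident signal and recruitment caused by the injection. CXCL5 will also act directly on neutrophil CXCR2, but both genotypes retain that route, so it properly belongs to the fraction that persists.

Swelling could affect normalisation, because extra fluid lowers myeloperoxidase activity per milligram. Only the difference in swelling between genotypes biases the ratio, however. As a rough example, if control samples were 10% heavier from oedema, a true ratio of 0.50 would read about 0.55. That shift is well within the uncertainty expected with eight mice per group, and the Ly6G counts provide a measure that does not depend on weight.

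We will read each time separately, expecting the best precision at three and six hours, when the control response should be well above vehicle. The ratio will therefore estimate the true persisting proportion, within sampling error: a value of 0.4 would mean that about 40% of recruitment remains without nociceptor CXCR2 and about 60% depends on it.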